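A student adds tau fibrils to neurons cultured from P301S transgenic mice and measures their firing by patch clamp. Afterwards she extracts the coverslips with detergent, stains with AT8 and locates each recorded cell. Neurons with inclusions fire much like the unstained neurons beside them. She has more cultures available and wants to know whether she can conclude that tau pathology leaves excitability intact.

**1. Why is that conclusion premature?**

Both groups may be affected. Seeding can induce widespread diffuse and punctate AT8 staining that extraction hides. When a fraction f of the controls is equally impaired, the observed difference equals (1 − f) times the true difference. Were half impaired, she would lose half the effect.

**2. What should she establish first?**

She needs to know whether unextracted AT8 distinguishes seeded from unseeded P301S cultures. Support for this pattern is thin and laboratories report mixed results, so she must run her own pilot. She should fix in detergent-free 4% paraformaldehyde, permeabilise afterwards, and stain for AT8 and a neuronal marker. If few negative cells remain, she should seed more lightly or incubate for less time. Otherwise, she must rely on unseeded references, which cannot establish cell autonomy.

**3. How should she repeat the experiment?**

She should record seeded and unseeded cultures of both P301S and wild-type neurons. Imaging must cover somata and neurites, with one exposure for faint signal and another for bright inclusions, both constant across conditions.

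If the pilot separates the cultures, she stains recorded coverslips unextracted and extracts sisters to confirm insolubility. Identically processed, unseeded P301S neurons supply provisional thresholds, at their 95th to 99th percentiles, for somatic intensity, neuritic intensity and puncta density. Blind to firing, she scores dense somatic aggregates as inclusions, other above-baseline signal as early pathology, and baseline signal throughout the soma and traceable processes as apparently unaffected. She also relates firing to continuous AT8 burden.

If AT8 is high regardless of seeding, as can happen with viral overexpression, she scores inclusions blind with MC1, pFTAA or extraction and omits the early class.

Either way, she compares classes within coverslips, tries other thresholds and, crucially, checks negative neighbours against unseeded P301S neurons. Abnormal firing in those neighbours could mean either missed pathology or a network effect.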